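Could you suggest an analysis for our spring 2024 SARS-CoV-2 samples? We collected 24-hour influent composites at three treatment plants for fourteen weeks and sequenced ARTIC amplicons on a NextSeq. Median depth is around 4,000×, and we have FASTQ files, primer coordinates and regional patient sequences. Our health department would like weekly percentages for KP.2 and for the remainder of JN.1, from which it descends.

I would estimate individual haplotypes with WEPP and total them afterward. Some JN.1 genomes outside KP.2 independently acquired mutations found in KP.2. With one barcode per lineage, a fit can explain those only by misplacing abundance or inventing minor lineages. Your 4,000× won't prevent this, and bootstrap intervals won't expose it.

First, obtain the complete, lineage-labeled mutation-annotated tree through your last sampling date, including inferred ancestors. This matters because all candidates come from it.

Next, supply the tree, reads, primer coordinates and reference, masking bases below Phred 20 and alleles below 0.5%. WEPP places reads on the tree, gathers about 5,000 candidates, fits their proportions to your allele frequencies and refines the selection.

Then sum KP.2 and its descendants, and separately all other JN.1, resolving aliased names. Pool the two wherever indistinguishable haplotypes span both.

Finally, inspect well-covered alleles that fit badly, since they may signal missing variants, and compare with your patient sequences, allowing about a week's lag. Aim for over 25× per haplotype, which takes roughly 2,500× overall for one at 1%.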